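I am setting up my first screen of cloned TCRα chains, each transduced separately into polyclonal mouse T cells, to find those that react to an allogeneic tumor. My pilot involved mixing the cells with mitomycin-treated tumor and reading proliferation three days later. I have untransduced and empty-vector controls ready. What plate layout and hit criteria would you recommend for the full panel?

Add a second plate, using splenocytes from a strain with the tumor's MHC haplotype. Some chains confer killing without detectable proliferation against the tumor, possibly because it provides little costimulation. Your pilot design could miss around half the killers.

Treat splenocytes with 25 µg/mL mitomycin C for 45 minutes at 37°C, wash three times, and seed 300,000 per round-bottom well. Give tumor cells 50 µg/mL for 60 minutes, wash, and seed 50,000 per flat-bottom well. Use 100,000 responders in a final 200 µL, in triplicate, for 72 hours. Include syngeneic splenocytes, syngeneic tumor and responders alone, and repeat independently.

On each plate, a hit must significantly exceed its own backgrounds and both T cell controls' allogeneic responses by ANOVA with Tukey's correction. Take hits from either plate, since each can catch chains the other misses.

Finally, incubate candidates with untreated fluorescent tumor at 2:1 for 24 hours and stain with propidium iodide. Keep those that outkill control T cells but spare syngeneic tumor. Evidence on miss rates is sparse, so test some rejected chains too.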